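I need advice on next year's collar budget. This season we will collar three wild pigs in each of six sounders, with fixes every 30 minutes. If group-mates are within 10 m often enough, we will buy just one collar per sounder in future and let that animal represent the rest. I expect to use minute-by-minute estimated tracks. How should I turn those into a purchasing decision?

Your purchase rests on rates between group-mates, and interpolation lowers some of those in one pig population at least, despite finding more contacting pairs overall. If yours behave likewise, you might buy collars you don't need.

Fit a continuous-time correlated random walk to each pig, and call a half-hour a contact when any predicted minute is within 10 m. Put each pair's rate beside its raw-fix rate and tally new, vanished, higher and lower pairs.

Recalculate a few frequently associated pairs that declined, making the fixes, timestamps, cutoff, time tolerance and daily denominator identical. Check whether each raw contact has a predicted counterpart in its window. If almost all do, budget from the consistently scored interpolated rates.

If losses persist, show both rates in the proposal, since nobody yet knows which is more accurate for tight groups. Buy one collar for sounders that meet your standard under both, and keep two or more on the others.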